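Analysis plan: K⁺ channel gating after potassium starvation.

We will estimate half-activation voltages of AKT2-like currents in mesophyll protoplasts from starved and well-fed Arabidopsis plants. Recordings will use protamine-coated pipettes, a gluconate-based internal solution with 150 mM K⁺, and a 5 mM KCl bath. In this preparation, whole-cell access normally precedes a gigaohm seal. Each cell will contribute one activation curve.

The decisive detail is that access precedes the gigaseal. Holding such cells at the customary −60 to −80 mV often produces an escalating inward current and cell loss, leaving no curve to fit.

We will therefore command 0 mV from before contact until the current has subsided and steadied, usually within ten minutes, and for 20–30 seconds between sweeps. Small steps will verify input resistance and access. Because support for this hold comes from a single laboratory, we will log drift and losses.

The channels stay largely open at this hold, so we will omit leak subtraction. One-second steps will run from +120 to −160 mV in 20 mV decrements, each followed by a 30 ms ramp from +70 to −70 mV. Slopes of linear ramp currents, divided by membrane area, will be fitted with:

G = G_b + (G_max − G_b)/(1 + exp[zF(V − V½)/RT]).

Here G_b is background conductance, G_max is the plateau, z is gating charge, V is the junction-corrected step voltage, and V½ is the half-activation voltage we will compare.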